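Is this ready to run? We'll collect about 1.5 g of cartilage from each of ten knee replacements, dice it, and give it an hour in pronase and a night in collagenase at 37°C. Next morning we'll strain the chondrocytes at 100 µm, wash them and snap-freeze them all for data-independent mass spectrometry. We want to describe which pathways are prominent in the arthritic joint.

Look at how much happens to your cells while they can still respond. Any preparation that disturbs living cells can provoke behaviour which then passes for their own. Yeast carrying a force-sensitive adhesion protein become stickier after just one spin and resuspension, probably because force clusters the protein, so washed cells overstate how sticky the culture was.

Your disturbance is far longer than a spin. During overnight isolation, chondrocytes accumulate HMOX1, NOS2 and MMP3. You would report oxidative stress, inflammation and matrix breakdown, all so plausible in arthritis that few readers would ask how much arose in the tube.

So add one step before you start: lightly fix the cartilage ahead of the enzymes. You have no use for live cells, and merely hurrying the digest and blocking translation would let short-lived proteins decay. Put the freshly diced tissue in 0.1% paraformaldehyde for 2 hours at 4°C, wash it in PBS, and carry on as written. Don't borrow the histologists' 4% solution, which may hinder digestion and extraction. At 0.1%, the cells still come free and you can expect around 7,000 quantified proteins.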